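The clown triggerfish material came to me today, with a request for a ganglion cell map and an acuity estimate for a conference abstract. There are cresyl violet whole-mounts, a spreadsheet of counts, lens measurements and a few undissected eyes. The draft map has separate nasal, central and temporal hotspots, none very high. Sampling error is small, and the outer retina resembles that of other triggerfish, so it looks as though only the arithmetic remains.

A quick abstract could announce three specialisations and poor acuity in a fish that has one continuous streak and good eyesight. Triggerfish vitreous is thick and can stick most stubbornly along the meridian, leaving the densest cells too faint to count. The true peak might be double or triple mine. Neither the sensible outer counts nor the small sampling error would expose that loss.

My first job is therefore at the microscope, comparing the hotspots and their gaps with dorsal and ventral retina. Crisp, dark cells with room between them would support the map. Washed-out fields would mean I have no measurement there, and could not even quote the acuity as an upper limit. In that case I will dissect the remaining eyes, lift off the vitreous without scraping, recheck the meridian and confirm uniform staining before counting.

I cannot diagnose the cause from a spreadsheet, and multiple hotspots do exist. They go in the abstract only if clean, evenly stained retinas keep showing them.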